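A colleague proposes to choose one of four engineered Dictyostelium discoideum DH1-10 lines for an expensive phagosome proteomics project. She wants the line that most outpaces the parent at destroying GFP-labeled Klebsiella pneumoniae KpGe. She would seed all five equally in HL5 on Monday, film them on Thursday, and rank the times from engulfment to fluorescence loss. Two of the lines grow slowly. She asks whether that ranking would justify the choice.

The ranking could send the wrong line to proteomics. DH1-10 grown to 2–5 × 10⁶ cells/mL extinguishes KpGe with a half-life of roughly 15 minutes, while sparse cultures are expected to need only a few. Her slow growers would be sparser on Thursday and could win for that reason alone. Making every culture sparse could instead leave the parent too fast to beat visibly. The review recommends these steps.

1. Film the parent at about 7 × 10⁵ and 3 × 10⁶/mL on one day, with equal amoeba numbers and one bacterial suspension. Time about 30 bacteria each, count uptake, and repeat once.
2. Keep sparse cultures if they are already slow. Use dense ones if only they are slow and uptake holds. Otherwise try sparse cells with closer frames and more events.
3. Adjust seeding so that all lines reach the chosen density, and count them at harvest.
4. Wash amoebae and bacteria in pH 6 phosphate buffer with 100 mM sorbitol. Settle the bacteria on glass for 5 minutes and add one amoeba per three bacteria.
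5. For a slow baseline, image five planes 3 µm apart every 30 seconds for two hours. Follow about 30 bacteria per line in eight independent experiments, each including the parent, and confirm similar uptake.
6. Build Kaplan–Meier curves, censoring bacteria still fluorescent when tracking ends. For each experiment, calculate 100 × parent area / test area under the curves over 0–75 minutes. Values above 100 mean faster destruction.

“Is it really the crowding that slows them?” she asks. “And would you tell me something different if it weren't?”

“Crowding is likely, but the cell stock or assay conditions could contribute,” the reviewer replies. “The advice stays the same, because the pilot shows what your own cells do, and matching removes density as a difference between lines. Run the pilot, pick the line that scores consistently highest above 100, and grow it to that same density for proteomics.”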